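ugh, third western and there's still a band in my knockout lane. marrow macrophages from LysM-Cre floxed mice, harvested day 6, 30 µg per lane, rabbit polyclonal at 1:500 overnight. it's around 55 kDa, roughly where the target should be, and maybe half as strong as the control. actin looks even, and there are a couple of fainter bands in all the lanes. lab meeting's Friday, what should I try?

My bet is incomplete deletion, which is common with LysM-Cre in day 6 marrow macrophages. Next likeliest is a cross-reacting band, given the polyclonal and those extras.

The quickest way to separate them is qPCR with a primer inside the floxed exon, using genomic DNA or cDNA from the same cultures against Cre-negative controls. That takes a day. If about half remains, the band is probably real. If it's down 90% or more, suspect the antibody or, less likely, a long-lived protein. Re-genotype the mice too, since flox/+ would also give half, and check whether the deletion is small and in frame, which could leave a nearly full-size product.

If deletion is poor, take any remaining cultures to day 9 or 10 in M-CSF, which also lets old protein decay. Failing that, treat floxed marrow with TAT-Cre or move to Vav-iCre.

If deletion is good, run one more blot with 15 µg and the antibody at 1:2,000, or better, borrow a monoclonal. Include lysate from cells that lack the target and a secondary-only strip, since macrophages carry serum IgG and its heavy chain runs near 50 to 55 kDa.

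For Friday, show the three blots quantified beside the qPCR, and describe it as about 50% less signal with deletion efficiency measured independently.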